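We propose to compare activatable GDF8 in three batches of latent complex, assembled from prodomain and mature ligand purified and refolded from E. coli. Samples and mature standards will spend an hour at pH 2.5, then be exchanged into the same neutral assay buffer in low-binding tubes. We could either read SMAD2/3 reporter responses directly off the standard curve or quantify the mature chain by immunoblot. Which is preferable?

A pathway reporter responds to several ligands, so it overstates any one of them if others are in the sample. This matters for partly purified mammalian medium, where acid can generate unrelated activity, perhaps by freeing host TGFβ or by disturbing the assay's pH.

Neither route is open here. E. coli makes no TGFβ or activins, and samples and standards reach the cells in identical neutral buffer. The immunoblot, meanwhile, would count misfolded chains along with functional ones. I recommend the reporter as proposed, read directly at non-saturating dilutions, with results given in mature GDF8 equivalents.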